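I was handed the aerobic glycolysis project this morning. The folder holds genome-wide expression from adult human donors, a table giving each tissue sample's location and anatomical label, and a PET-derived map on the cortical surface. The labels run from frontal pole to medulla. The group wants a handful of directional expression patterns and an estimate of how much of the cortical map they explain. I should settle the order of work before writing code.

My instinct is to delete everything outside cortex, since the cerebellum looks different enough to swamp a fit. But I want directions, so I will use partial least squares against coordinates, which seeks expression that covaries with position. Differences between structures are useful signal for that. The relatively homogeneous cortex may show only a short piece of each axis. My most important decision is therefore to postpone the cortical mask until projection.

I will correct donor effects with all structures pooled, because normalizing them one at a time would flatten those differences. X will be centered expression, and Y will be standardized (|x|, y, z), folding the hemispheres together.

To pick the number of components, I will run repeated tenfold cross-validation of coordinate prediction within 70% of the samples and test on the other 30%. I will leave out whole donors too. About three components should do. Then I can refit on the full set, get scores T = XR from the rotation matrix R, and see whether they run roughly front to back, top to bottom and midline to side.

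This is where the mask comes in. I will spread the cortical scores over the surface by distance weighting, with whatever smoothing best predicts withheld scores. After averaging scores and PET values in one parcellation, I will fit glycolysis = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error.

I shouldn't promise an improvement. The evidence is a single atlas, and extra samples might explain part of it. I will repeat everything with cortex alone and bootstrap the gap in R². Smooth maps agree easily, so I also need spin tests and a regression on bare coordinates.

Finally, I will find independent adult data, refit on the genes we share, apply that model, and correlate regional scores across datasets. Any developmental explanation goes in the report as interpretation.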